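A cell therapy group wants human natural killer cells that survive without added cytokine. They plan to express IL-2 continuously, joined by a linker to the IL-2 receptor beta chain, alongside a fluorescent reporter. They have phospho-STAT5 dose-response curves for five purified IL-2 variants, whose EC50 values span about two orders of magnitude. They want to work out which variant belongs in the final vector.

Start with how an EC50 arises. Ligand briefly meets receptors already on the surface, so each variant encounters the same receptor supply. Roughly,

signal = available receptors × fraction occupied × output per occupied receptor.

In that assay, tighter binding raises occupancy. Tethering raises local concentration, so even weak ligands may achieve high occupancy. All variants would then look alike, but only if the other terms stayed equal. A tight binder could engage soon after synthesis and send its receptor for degradation, losing more in availability than it gains in occupancy. The ranking can therefore reverse, leaving the potent fusion near starvation levels while a weak one keeps signaling.

This mechanism is untested, and evidence for reversal is limited to a pair of mouse variants. No optimal affinity follows from it, so screen the human cells:

1. Build the whole series, including selective variants that look uselessly weak. Provisionally expect a weak one to lead.
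2. Pair each with several flexible and receptor-derived linkers spanning the modeled gap between termini, since linker preference varies by ligand.
3. Remove cytokine, keeping starved and fed controls. Read phospho-STAT5 at first expression, around 15–18 hours after transduction, and around day three.
4. Check untransduced neighbors for unwanted activation.
5. Rank by enrichment, the reporter-positive fraction on withdrawal day five divided by that on day one. Confirm values above one with Bcl-2 and dye dilution, because momentary signaling need not support growth.
6. Diagnose failures before raising affinity. A fading peak with SOCS2 and CISH induction suggests feedback. Consistently low signal, with transgene RNA but no such induction, suggests an upstream block. Compare surface and total fusion protein, which the reporter cannot reveal.
7. Confirm that the winner still responds to native IL-2 and other common gamma-chain cytokines. Restrict expression to NK cells, since it could also support harmful T cells.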